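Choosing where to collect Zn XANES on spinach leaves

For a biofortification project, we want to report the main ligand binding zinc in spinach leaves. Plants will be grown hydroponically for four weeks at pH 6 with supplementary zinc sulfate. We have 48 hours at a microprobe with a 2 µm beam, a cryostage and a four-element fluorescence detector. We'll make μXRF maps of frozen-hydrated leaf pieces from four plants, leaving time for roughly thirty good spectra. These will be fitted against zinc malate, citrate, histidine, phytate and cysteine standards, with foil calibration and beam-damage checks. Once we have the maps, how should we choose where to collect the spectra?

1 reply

The maps will draw you towards the brightest spots, because they give clean spectra quickly. Whether that is sensible depends on how much of the leaf's zinc they hold. If spots twenty times brighter than their surroundings cover one percent of the area, they contain only about a sixth of it. You could collect thirty excellent spectra from veins and precipitates while missing a dominant, dilute pool in mesophyll or epidermal vacuoles. For a claim about the main ligand, that is the biggest risk.

Could preparation have moved the zinc or changed its form? Drying would concentrate the sap and create new complexes, but rapidly frozen, hydrated pieces largely avoid that, and you already check beam damage. Self-absorption should be negligible at ordinary leaf concentrations. Zinc fluorescence also escapes through a few hundred micrometres of wet tissue with modest loss, so summed, background-corrected counts are a reasonable guide to amount, although each point averages several cell layers.

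The other question is what zinc meets once inside spinach. These leaves are unusually rich in oxalate, which binds zinc and can precipitate it, yet oxalate is absent from your standards. A fit would probably assign that fraction to malate or citrate and still look respectable. Add zinc oxalate, and if the carboxylate spectra prove indistinguishable, report them as one class.

For the beamtime, divide each map into diffuse tissue, veins and hotspots, and total the zinc counts in each, using areas representative of the blade. Allocate seven or eight spectra per plant in proportion to those totals, choosing positions randomly within each class. In dim tissue, accumulate scans over neighbouring pixels until the signal is usable, even if that costs a few spectra overall. Then weight each class's fitted composition by its share of the zinc, treating the four plants as your replicates. I can't predict which ligand will win, but I'm confident this sampling addresses the quantity you want to report.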